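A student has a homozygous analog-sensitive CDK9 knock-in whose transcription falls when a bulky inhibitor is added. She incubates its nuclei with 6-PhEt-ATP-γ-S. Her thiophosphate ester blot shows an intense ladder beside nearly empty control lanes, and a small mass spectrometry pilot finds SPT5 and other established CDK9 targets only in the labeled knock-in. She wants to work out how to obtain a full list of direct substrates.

Begin with how a site becomes data. The engineered kinase transfers thiophosphate to a vacant residue, and the peptide must then be recovered and detected. Early in the reaction, roughly:

signal = background + k × active kinase × vacant sites × time.

Here k combines catalytic and recovery efficiencies. Inhibitor sensitivity does not reveal the size of this product. Scarce kinase or occupied sites can leave real substrates undetectable, and the first remedy then is to express extra analog-sensitive kinase and verify partner binding.

Her intense, specific ladder and recovery of SPT5 show that the product is already large enough. Extra enzyme would risk unnatural targets, so she should proceed with the knock-in alone.

1. Detection depends on input, so prepare at least two replicates of about 1 mg nuclear protein each. Measure background using wild-type nuclei with analog and knock-in nuclei with ordinary ATP.
2. The analog needs access, so swell cells for 15 minutes on ice in 10 mM HEPES pH 7.4, 10 mM KCl, 2 mM MgCl₂ and protease inhibitors. Dounce, spin through 30% sucrose at 1,000 × g for 10 minutes, and wash three times.
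3. Generate product in 2 mL of that buffer containing 0.5 mM MnCl₂ and 100 µM analog, omitting ATP and GTP. Rotate for two hours at 30°C, then pellet. These conditions are workable but not necessarily optimal.
4. Verify each reaction by alkylating an aliquot with p-nitrobenzyl mesylate and repeating the blot. Digest the remainder and capture labeled peptides for mass spectrometry.
5. Real signal should recur, so retain sites seen in all replicates and no control, and check that known targets return.
6. Nuclei are not living cells, so compare candidates with inhibitor phosphoproteomics, covering any redundant kinase, and test important ones with purified CDK9.

A detection threshold still applies, so an absent protein may nevertheless be a substrate.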